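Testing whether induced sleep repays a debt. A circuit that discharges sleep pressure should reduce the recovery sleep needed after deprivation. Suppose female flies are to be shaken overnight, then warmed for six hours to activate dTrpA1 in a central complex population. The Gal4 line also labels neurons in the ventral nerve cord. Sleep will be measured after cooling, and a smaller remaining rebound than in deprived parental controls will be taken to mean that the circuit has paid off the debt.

This design treats reduced sleep after activation as evidence of reduced need. That inference is unsafe if other cells in the driver can lower subsequent sleep, and parental controls cannot detect their involvement.

Such a dependence is known for at least one sleep-promoting driver. In undeprived males in constant darkness, a day of activation raises sleep and is followed by a drop. With tsh-Gal80 suppressing cord expression, marked induction remains and the drop is gone. The cells responsible are probably cord neurons, though peripheral sensory neurons are also candidates. Deprived females may or may not behave this way, so the comparison belongs in the design.

1. Prepare experimental females with and without tsh-Gal80, and parental controls for each.
2. Image a GFP reporter in brain and cord under identical confocal settings, checking that Gal80 suppresses the cord and spares the central complex.
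3. Record a baseline day at 22°C. Deprive half of each genotype and leave the rest undisturbed, confirming similar sleep loss across the deprived groups.
4. Warm all groups together to 29°C for the planned six hours, then record a day at 22°C.
5. Score the warm period and the recovery period separately. For each, subtract the fly's baseline over the same clock hours, then the corresponding parental change.
6. Compare these effects directly with and without Gal80. Read the recovery comparison only where induced sleep is comparable, because flies that slept less could simply have more debt left.

The undeprived groups show whether activation lowers later sleep even without an imposed debt. The Gal80 groups show whether the reduction needs the repressed cells.

When the reduction is undiminished after confirmed suppression, retain discharge of sleep pressure as a hypothesis to pursue. When it weakens or vanishes, state that tsh-Gal80-sensitive cells contribute, and withdraw the original reduction as evidence that the central complex repaid the debt.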